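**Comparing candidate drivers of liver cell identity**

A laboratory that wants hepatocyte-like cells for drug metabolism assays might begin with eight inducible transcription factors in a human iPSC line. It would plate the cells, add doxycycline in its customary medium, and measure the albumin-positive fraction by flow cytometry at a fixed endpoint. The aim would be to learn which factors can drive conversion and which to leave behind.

Test every candidate in several base media, with and without replating, before ordering them by merit. A marker percentage describes a factor together with its culture conditions. When human pluripotent cells are programmed toward endothelium, a change of medium can triple one factor's score, and replating can lift another from nearly zero to almost half. These effects are not established for liver programming, but they justify checking before a candidate is lost.

Divide a single batch among the customary medium and alternatives such as LaSR basal, mTeSR and plain DMEM/F12. Within each, replate one set on day 2 and leave another undisturbed. Give every condition an uninduced control, and keep added growth factors and earlier maintenance identical.

At the endpoint, count cells and score albumin and other liver markers individually. Multiply count by positive fraction to obtain yield, correcting for cells not reseeded. An increase confined to the percentage is a gain in purity.

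For candidates that remain weak, confirm expression, then vary density, induction length and growth factor support. Leave behind those that still fail, and compare the remainder under the conditions that suit each best.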